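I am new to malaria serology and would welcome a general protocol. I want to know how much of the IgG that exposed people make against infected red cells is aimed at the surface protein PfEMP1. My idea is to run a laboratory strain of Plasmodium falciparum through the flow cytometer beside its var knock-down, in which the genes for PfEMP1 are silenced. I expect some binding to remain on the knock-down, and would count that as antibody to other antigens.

Counting everything left on the knock-down as other antigens is the step to change. In strains 3D7 and E8B, with Kenyan and Papua New Guinean sera, that remainder is about double what is left after deleting SBP1, a protein that carries PfEMP1 toward the surface. The difference amounts to some 10–20% of parental binding. Incomplete loss of PfEMP1 is the leading explanation, but another antigen has not been excluded. If your strain and sera behave similarly, your plan gives only the smaller of two estimates, so compare baselines with a few reactive sera.

1. Obtain a matched SBP1 knockout if possible. Failing that, use mild trypsin in 3D7, where it reduces Kenyan adult IgG binding on the knock-down to near the knockout level.
2. Match all cultures at the pigmented trophozoite stage.
3. For the trypsin route, hold intact parental and knock-down cells in PBS, with or without 10 µg/mL TPCK-treated trypsin, at 37 °C for 15 minutes. Stop with trypsin inhibitor and wash. Avoid 1 mg/mL, which also cleaves the RIFIN family of surface antigens.
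4. Stain every preparation for IgG using sera at 1:10, including malaria-naive controls.
5. Take infected minus uninfected geometric mean fluorescence, then subtract that preparation's naive mean.
6. Label the untreated parent P, the untreated knock-down K, and the knockout or trypsinized knock-down T.

If trypsin fails to lower parental binding, the test tells you nothing, so check the enzyme or switch to a knockout. If it lowers parental binding alone, use K as a conservative baseline.

When T is below K, calculate both (P − K)/P and (P − T)/P. The higher figure credits the whole difference to PfEMP1, so favor it only with evidence of PfEMP1-specific surface staining or adhesion on the knock-down. Otherwise, carry both baselines through your serum collection and publish the range.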